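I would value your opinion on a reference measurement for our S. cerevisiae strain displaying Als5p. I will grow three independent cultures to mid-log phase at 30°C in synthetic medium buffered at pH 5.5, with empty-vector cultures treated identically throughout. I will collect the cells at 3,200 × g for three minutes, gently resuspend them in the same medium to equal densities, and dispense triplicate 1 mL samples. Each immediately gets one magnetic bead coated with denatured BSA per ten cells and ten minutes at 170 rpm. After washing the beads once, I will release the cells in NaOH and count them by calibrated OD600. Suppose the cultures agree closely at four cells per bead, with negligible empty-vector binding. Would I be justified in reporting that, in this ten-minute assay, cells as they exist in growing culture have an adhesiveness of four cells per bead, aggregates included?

Your empty-vector result takes care of several worries. If ordinary yeast stuck to the beads, were carried through the wash, or were mimicked by stray beads scattering light, those samples would read high too. Cells attached through other cells will raise the count, but you explicitly include aggregates. Keeping the same buffered medium also makes a shift in pH or nutrition unlikely to matter. I would trust that you have measured reproducible, Als5p-dependent binding.

The harder part is the phrase "as they exist in growing culture," because Als5p responds to force. Pulling on it can expose an amyloid-forming segment, allowing the molecules to cluster into surface patches that strengthen adhesion and aggregation. The same amount of protein can therefore capture more cells after mechanical handling. Shaking at 170 rpm may contribute, but that belongs to the ten-minute assay you are declaring. The spin comes beforehand and could change the cells you put into it.

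Is 3,200 × g enough to matter? A yeast cell with a buoyant mass of roughly five picograms bears about 150 piconewtons at that acceleration, within the range that can unfold protein domains. That load is shared among contacts, so activation is not certain, but the cells are pressed together and then pulled apart on resuspension. Being gentle afterwards cannot undo the pelleting, and adding beads immediately leaves little time for any clusters to relax.

If this happens, four cells per bead would overstate the adhesiveness of the growing cells. Your three cultures would still agree, having had the same spin, and the empty-vector cells would remain negative, having no Als5p to activate. I cannot tell from these data whether the effect is large or negligible.

For now, your figure describes freshly pelleted and resuspended cells. For the reference you want, assay samples taken straight from each culture, adjusting the bead number to keep your ratio, alongside spun samples at the same density. If they agree, your wording stands. If they differ, report the unspun value.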